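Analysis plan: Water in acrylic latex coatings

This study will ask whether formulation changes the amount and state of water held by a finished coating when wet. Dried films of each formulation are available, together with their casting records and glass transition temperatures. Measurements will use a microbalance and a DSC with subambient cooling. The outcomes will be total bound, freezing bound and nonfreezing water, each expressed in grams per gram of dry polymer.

Only films immersed for a week before pan loading will enter the main analysis. Adding water to dry film in the pan and scanning promptly can leave no freezing bound peak and lower total bound water by about a sixth to a half. Thermal cycling does not make up the difference, probably because penetration takes much longer.

1. We will match specimens for thickness and annealing history, weigh them dry and immerse them in excess deionized water at room temperature for seven days.
2. Companion pieces will be blotted and weighed daily. Some films, notably those with polyethylene glycol grafts, can keep gaining beyond a week. Without a plateau, results will be reported for the fixed soak time.
3. Each soaked specimen will be sealed in a hermetic pan. Total water, W, will be its loaded mass minus its dry mass.
4. We will heat, cool and heat between −60 and 60 °C at 5 °C/min, then analyze the following cooling scan. Heating curves merge the two freezable populations and will not be quantified.
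5. We will integrate the sharp exotherm near −20 °C and the whole signal at about −40 to −50 °C, including both parts if it splits. Dividing each heat by the crystallization enthalpy will give free water, F, and freezing bound water, B, respectively.
6. Total bound water will be W − F, and nonfreezing water will be W − F − B. All outcomes will be divided by dry polymer mass.
7. We will use and declare 334 J/g, noting that this inflates total bound water because water freezing at −20 °C releases only about 290 J/g.
8. Bound water will be checked for rough agreement with gravimetric uptake. An absent cold peak will trigger longer soaking before any zero is recorded.

The procedure rests on a small family of formulations. Any shorter soak or prolonged hot hold will first be validated against week-soaked specimens.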